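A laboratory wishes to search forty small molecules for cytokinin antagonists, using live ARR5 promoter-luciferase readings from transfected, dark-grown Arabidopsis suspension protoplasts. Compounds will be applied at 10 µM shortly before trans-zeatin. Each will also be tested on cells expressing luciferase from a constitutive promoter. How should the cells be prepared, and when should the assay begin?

Compounds that poison the cells or the enzyme are a familiar nuisance, but the constitutive control will expose them.

The less obvious feature is that the reporter is present well before the treatment. Blocking a pathway prevents new output, but does not remove output already there. A useful assay thus needs a small inheritance from the waiting period and a large contribution from the stimulus.

In these protoplasts, a customary overnight recovery raises basal light and masks most induction, probably through leftover luciferase. The reporter's response is also small, apparently for want of B-type response regulators. A perfect antagonist might consequently dim a well by only a few percent and be overlooked.

The solution is to start about six hours after transfection and to supply the B-type regulator ARR2. Transfect each 200,000 cells with 3 µg reporter and 1 µg ARR2 plasmid. At hour six, add D-luciferin to 200 µM and start recording. Apply the compounds, followed at hour seven by 1 µM trans-zeatin or mock, and continue for ten hours. Score each molecule by how much it shrinks the zeatin-minus-mock area relative to the solvent control.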